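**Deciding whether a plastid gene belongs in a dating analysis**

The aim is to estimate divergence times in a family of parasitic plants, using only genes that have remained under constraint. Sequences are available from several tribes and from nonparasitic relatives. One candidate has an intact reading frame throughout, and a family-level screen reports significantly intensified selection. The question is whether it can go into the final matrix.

Hold the gene back until the tribes have been tested individually. A family-wide K above 1 can come from one tribe and conceal relaxation in another, even with intact reading frames.

In RELAX, label one tribe's tips and internal branches as test, set the nonparasitic plants as reference, and leave the rest unlabelled. Repeat for every adequately sampled tribe, adjusting for multiple testing. Consistent directions support the original screen. A tribe with K significantly below 1 fails your criterion, so omit its sequences or the gene. Nonsignificance alone does not demonstrate constraint.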